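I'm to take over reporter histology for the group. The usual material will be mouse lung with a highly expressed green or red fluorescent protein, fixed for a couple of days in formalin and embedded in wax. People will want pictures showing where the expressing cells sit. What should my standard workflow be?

Before reaching for antibodies, I'll image an unstained section beside a reporter-negative one, using identical settings. That takes only dewaxing, rehydration and a DAPI mount. Bright reporters can still fluoresce after embedding, so automatic staining could waste a night.

Some labs lose the signal even with strong expression, while others keep it. For each new setup, I'll therefore check a known positive against an immunostained neighbor. Blank slides can't rule out expression. My default will be to look first and keep the next section for staining anything weak, empty or questionable.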